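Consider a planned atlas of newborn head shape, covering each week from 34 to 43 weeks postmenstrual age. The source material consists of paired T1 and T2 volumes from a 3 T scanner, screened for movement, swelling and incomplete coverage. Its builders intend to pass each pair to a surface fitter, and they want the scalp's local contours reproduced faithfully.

A fixed algorithm need not benefit from additional input. With neonatal images, adding T2 can move parts of the fitted scalp well away from T1 tracings, although the mean error rises only slightly. The cause remains unsettled. Removing T2 can improve the fit while leaving its largest error much as it was.

Automatic thresholding of T1 addresses that largest error. Score every possible cutoff as w0 × w1 × (m0 − m1)², where w0 and w1 are the fractions of darker and brighter voxels and m0 and m1 are their mean intensities. Retain voxels above the highest-scoring cutoff, and fill the boundary in axial, coronal and sagittal slices. The largest error can fall to about one third of that from T1-only fitting, at a marginal cost in the mean.

This ordering is established for FSL Betsurf with a single 3 T protocol, and intensity gradients or bright material against the skin could disturb a threshold. Comparing the outline with a T1-only fit is therefore a cheap safeguard.

The atlas should be built from inspected, thresholded T1 surfaces, with T2 added only if it improves agreement with tracings on both contrasts.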